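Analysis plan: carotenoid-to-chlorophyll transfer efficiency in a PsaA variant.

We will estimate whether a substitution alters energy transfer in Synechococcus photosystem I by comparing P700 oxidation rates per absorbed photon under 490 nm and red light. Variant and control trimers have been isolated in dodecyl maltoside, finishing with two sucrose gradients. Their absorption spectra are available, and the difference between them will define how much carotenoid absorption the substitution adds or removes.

Both preparations will first pass through an additional gentle gradient, and only spectral differences that survive will enter the efficiency calculation. Loose carotenoid can remain in unequal amounts after two gradients. Its absorption at 350–520 nm would be counted as antenna absorption, making the sample with more carryover appear less efficient.

We will measure aliquots, dilute the remainder twofold without sucrose, and run parallel 10–30% sucrose gradients containing 0.05% dodecyl maltoside at 240,000 × g for 12 hours. Recovered trimers will be measured identically. Each baseline-corrected spectrum will be divided by its 550–750 nm area and multiplied by its chlorophyll count per monomer. Variant-minus-control curves from both stages will then be overlaid.

A carotenoid feature that disappears beside an unchanged red difference will be classed as carryover. Partial loss will trigger another gradient, because three are not established as sufficient. Red changes will prompt checks for damage or free chlorophyll. Stable carotenoid features exceeding variation among control preparations will be confirmed by pigment analysis. That analysis and the kinetics will use repurified material.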